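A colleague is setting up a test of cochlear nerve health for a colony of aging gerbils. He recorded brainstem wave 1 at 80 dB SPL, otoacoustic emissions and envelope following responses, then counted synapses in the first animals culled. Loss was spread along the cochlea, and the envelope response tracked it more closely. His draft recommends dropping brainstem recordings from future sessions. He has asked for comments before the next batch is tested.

The recommendation is premature because wave 1 was tried only at a level that may handicap it. In mice with widespread synapse loss, its amplitude at 60 dB SPL is a better predictor than either its amplitude at 80 or its growth slope, even with uneven outer hair cell function. At 60 it is about as good as the best envelope response. His apparent winner could therefore reflect the sound level he chose.

Whether gerbils behave this way is something he must establish. In the next batch, he should record at 60, 70 and 80, taking extra averages where responses are faint. For each level, he should regress frequency-matched counts on amplitude, deriving new gerbil coefficients. The envelope model should include emission threshold so that it also gets a fair chance.

He should then compare root-mean-square errors through repeated ten-fold cross-validation split by gerbil, picking the level from training data only. Both candidates must beat a constant and emissions alone. If the envelope response still leads, he has grounds for preferring it.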